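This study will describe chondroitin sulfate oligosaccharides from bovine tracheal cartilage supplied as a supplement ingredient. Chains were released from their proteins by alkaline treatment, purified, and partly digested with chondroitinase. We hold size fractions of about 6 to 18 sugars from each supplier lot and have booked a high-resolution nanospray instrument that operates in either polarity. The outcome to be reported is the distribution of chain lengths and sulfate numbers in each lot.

**Planned analysis.** Defaulting to negative mode is costly when chains remain attached to unidentified peptides, because it sequences peptides poorly. For those samples, one gentle positive run can supply the peptide from HCD and the sulfate total from the precursor, as source loss appears limited. Our chains have been released, so there is no peptide to identify. We will therefore use conventional negative mode, which suits free acidic sugars. We will keep the source gentle, account for adducts, and assign intact masses using increments of 379.1115 Da per disaccharide and 79.9568 Da per sulfate.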